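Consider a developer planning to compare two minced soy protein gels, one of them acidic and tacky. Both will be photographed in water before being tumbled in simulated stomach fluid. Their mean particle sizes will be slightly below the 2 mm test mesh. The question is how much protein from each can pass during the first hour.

Images of diluted, undigested mince can overpredict passage. Fine whey gel set at pH 3 leaves about a fifth of its nitrogen on a 1.5 mm sieve at 30–90 minutes of tumbling, while similarly sized pH 5 mince passes completely. Soy and other meshes need their own check.

Sieve duplicate digests, including early samples, with equal small rinses. Subtract an enzyme-and-fluid blank from filtrate nitrogen and divide by fresh mince nitrogen. Keep the image predictions where they match. Elsewhere, report sieve passage with the digestion method.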